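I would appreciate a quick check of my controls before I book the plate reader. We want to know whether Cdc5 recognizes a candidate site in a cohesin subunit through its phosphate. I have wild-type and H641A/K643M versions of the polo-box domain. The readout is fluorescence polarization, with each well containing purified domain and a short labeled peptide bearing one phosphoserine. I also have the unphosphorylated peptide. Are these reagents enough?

Yes, they are. H641A/K643M is an inadequate docking control inside cells, where much of its recruitment to cohesin persists unless the peptide-binding cleft is also altered. You are measuring purified protein against a single phosphopeptide, which is exactly the binding these substitutions cripple.

Go ahead and titrate both domains against each peptide at a fixed, low peptide concentration. Include peptide-only wells, confirm that both proteins are folded, and fit the binding curves. Much weaker binding with either the mutant or the unphosphorylated peptide supports phosphate recognition. You need no further allele for this question.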